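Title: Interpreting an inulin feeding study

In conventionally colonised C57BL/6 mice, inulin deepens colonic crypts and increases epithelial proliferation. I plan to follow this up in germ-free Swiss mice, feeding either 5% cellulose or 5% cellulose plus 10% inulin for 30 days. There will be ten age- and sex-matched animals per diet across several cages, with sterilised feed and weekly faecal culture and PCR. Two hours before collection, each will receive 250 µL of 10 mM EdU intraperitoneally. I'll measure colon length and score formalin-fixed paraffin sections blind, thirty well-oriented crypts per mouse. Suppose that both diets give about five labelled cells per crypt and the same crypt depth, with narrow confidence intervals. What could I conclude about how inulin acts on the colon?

Your two diet groups are well matched to each other, but the comparison with the earlier result changes strain as well as microbial status. Baseline strain differences in crypt depth or EdU labelling largely cancel, because you compare diets within each strain. A difference in responsiveness to inulin would not cancel. To explain a tight null, though, Swiss mice would have to be almost wholly unresponsive even when colonised. Fermentation of inulin and the growth-promoting effect of fermentable fibre on the large bowel are general features of rodents, so a different effect size is plausible, while complete absence is unlikely.

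The feed also differs in having been sterilised. Heat can hydrolyse some inulin to sugars that are absorbed before reaching the colon, and this loss would affect only the inulin arm. Most of a generous 10% supplement would have to disappear to abolish the exposure, however. That is unlikely with irradiation, and if you autoclave, a fructan assay on the finished pellets would settle it.

Finally, germ-free epithelium turns over more slowly, so I considered whether the assay could miss a rise. About five labelled cells per crypt shows that labelling works and leaves ample room for an increase, and crypt depth provides a second readout that does not depend on EdU delivery.

You could conclude that inulin alone does not appreciably deepen crypts or stimulate proliferation in these germ-free mice over 30 days. Together with the colonised result, the likeliest reading is that its effect requires the gut microbiota. State the strain difference when you report it; colonised Swiss mice on the same sterilised diets would turn that inference into a direct demonstration. The result would not identify the organisms responsible, or show whether they act through short-chain fatty acids, other metabolites or immune signalling.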